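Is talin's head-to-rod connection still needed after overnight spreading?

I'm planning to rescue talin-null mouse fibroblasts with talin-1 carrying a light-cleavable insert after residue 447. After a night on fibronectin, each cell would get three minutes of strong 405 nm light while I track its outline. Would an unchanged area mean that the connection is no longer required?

You could wrongly dismiss an essential connection: PhoCl inserts there fail to collapse fibroblasts even under intense violet light. Instead, join the two talin fragments through AsLOV2(V416L) and Zdk2, which collapses many cells within tens of seconds. Confirm rescue in darkness, then pulse at 458 nm, starting around 3.2 mW/cm². Illuminate a light-insensitive AsLOV2 control identically, dimming the light if it responds. Tag the halves with mCherry and YPet to watch for separation, avoiding 488 nm. Call the connection unnecessary only if cells withstand mechanical stress after confirmed release.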